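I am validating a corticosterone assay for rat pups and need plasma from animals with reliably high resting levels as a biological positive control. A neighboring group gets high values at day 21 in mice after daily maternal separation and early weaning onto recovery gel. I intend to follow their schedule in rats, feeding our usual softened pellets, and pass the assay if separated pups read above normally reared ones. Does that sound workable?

That criterion could make you reject a good assay. In mice, the weaning food can decide whether resting corticosterone rises at all. Softened complete chow leaves weight and hormone near normal. Low-protein gel without vitamins lowers weight and raises the hormone, so your neighbors' effect may partly reflect malnutrition. Whether rats behave likewise is uncertain.

Get their gel's composition sheet and ask whether their pups had any chow. Do not assume pellets will give a smaller version of their effect.

For validation alone, an established acute stress challenge is a more direct positive control. If you need the separation model itself, pilot several litters on each candidate diet against normally reared litters, with humane endpoints for failed growth. Measure corticosterone with an already validated assay, and plot it against weight by diet and sex.

Use only a condition with a confirmed rise as your positive control. If that requires gel, label the samples as combined separation and nutritional stress. Normal readings on pellets may be entirely correct.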